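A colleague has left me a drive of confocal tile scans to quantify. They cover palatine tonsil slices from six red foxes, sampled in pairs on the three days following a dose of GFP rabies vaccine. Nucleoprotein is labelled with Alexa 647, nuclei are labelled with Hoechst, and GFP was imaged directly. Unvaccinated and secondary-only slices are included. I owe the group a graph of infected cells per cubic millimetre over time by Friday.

I'll build the infected-cell list from the nucleoprotein (N) channel, with GFP hidden even while I search for foci. The two controls will set my threshold, and any nucleated cell with cytoplasmic N above it goes on the list.

Testing a green-cell rule on the first pair of foxes would falsely reassure me, since the markers agree on day 1. From day 2, N accumulates and some strongly labelled cells have no detectable GFP. I would be pulling down only the later part of my graph.

Once the list is fixed, I'll reveal GFP and annotate each cell. N-only cells need a look for inclusions, with debris and purely phagosomal signal flagged. GFP-only cells get their own tally and a check for autofluorescence or weak antibody penetration.

My denominator is everything surveyed, including blank tiles. Friday's figure will show each fox's N density, GFP density and proportion of N-positive cells without GFP. Prior evidence is too thin to predict that proportion. I'll also note that persistent N doesn't prove ongoing virus production.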